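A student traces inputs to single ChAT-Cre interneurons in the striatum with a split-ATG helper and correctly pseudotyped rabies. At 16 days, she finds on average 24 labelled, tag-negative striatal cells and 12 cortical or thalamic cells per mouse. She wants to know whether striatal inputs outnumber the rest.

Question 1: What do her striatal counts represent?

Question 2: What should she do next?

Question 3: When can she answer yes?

Answer 1: Local counts mix true inputs with cells infected directly through Cre-independent TVA leak. These untagged cells can rival one starter's inputs despite her reagents, but distant regions are spared.

Answer 2: She should count striatal cells (B) in several identically treated no-Cre mice, also at 16 days, confirm that cortex and thalamus are clean, and calculate (24 − mean B)/12.

Answer 3: She can do so when striatal cells still outnumber distant ones after subtracting the highest control count from each brain's striatal total. For her average mouse, that count must be below 12.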